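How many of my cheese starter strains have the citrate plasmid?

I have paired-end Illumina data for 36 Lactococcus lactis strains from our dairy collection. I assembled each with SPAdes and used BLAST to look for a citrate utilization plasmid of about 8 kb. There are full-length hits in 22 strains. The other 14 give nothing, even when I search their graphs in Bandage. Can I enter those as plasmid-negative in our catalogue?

Best answer: Go back to the FASTQ files first. SPAdes can discard an entire plasmid that was sequenced perfectly well. Bandage cannot reassure you, because it displays the same cleaned graph that produced your contigs. In E. coli, expect perhaps a few percent of plasmids to go missing, but don't assume that rate for yours.

For each of the 14, map trimmed reads to its assembly plus the citrate plasmid, so that shared sequences show up as ambiguous. Work out breadth (covered plasmid bases / plasmid length) and relative depth (median plasmid depth / median chromosomal depth). This check has no validated cutoffs, so calibrate it on confirmed carriers and noncarriers.

Almost full coverage at a carrier's depth means the plasmid is there. Hits on insertion sequences alone don't count. Also try plasmidSPAdes, which may rebuild it, although failure proves nothing. Faint coverage could be contamination or a few carrier cells, so follow it up by PCR on the sequenced DNA.

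Catalogue well-sequenced strains with no plasmid-specific coverage as "not detected in the reads".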